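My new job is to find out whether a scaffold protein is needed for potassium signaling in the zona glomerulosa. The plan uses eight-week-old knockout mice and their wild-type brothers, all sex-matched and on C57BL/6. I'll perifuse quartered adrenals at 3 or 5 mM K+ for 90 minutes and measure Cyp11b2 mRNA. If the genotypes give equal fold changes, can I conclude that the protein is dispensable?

I would be removing a component from a pathway without knowing that the pathway runs in my controls. What works in the body may be silent in excised tissue from some donors, and deleting part of a silent pathway changes nothing, however essential that part is.

Matching to brothers makes every donor male. Male fragments stay at about 1.0-fold under this stimulus, for reasons nobody has established, so both genotypes could sit there and I'd wrongly dismiss the protein. Sex can decide genetic results in this tissue, too: losing calcineurin's regulatory subunit lowers aldosterone in females without a clear effect in males.

I need knockout females and their wild-type sisters, since going from 3 to 5 mM for 90 minutes roughly doubles the transcript in female tissue. I'll use each mouse's opposite gland as its control and include the customary night on potassium-deficient chow, whose contribution is untested. Any males get analyzed separately. Equal fold changes will count against a role for the protein only if both genotypes actually show induction.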